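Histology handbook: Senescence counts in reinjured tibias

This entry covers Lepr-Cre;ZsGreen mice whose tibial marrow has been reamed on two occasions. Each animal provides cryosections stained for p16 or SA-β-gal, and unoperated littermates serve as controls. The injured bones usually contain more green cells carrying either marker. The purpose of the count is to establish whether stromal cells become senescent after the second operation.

1. Add perilipin and LepR antibodies. Repeated injury turns stroma into adipocytes that stay green and can carry most of the signal.
2. Assign positive nuclei in z-stacks, because flattened adipocyte nuclei look stromal.
3. Divide positive cells by total cells per mouse, separately for green adipocytes and green perilipin-negative LepR-positive stroma. Pooled counts can rise simply through fat gain.
4. Require a stromal rate above controls before claiming stromal senescence. Sorted-cell qPCR cannot substitute, since sorting loses most adipocytes.
5. Report your own proportions, because evidence for adipocyte predominance is limited.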